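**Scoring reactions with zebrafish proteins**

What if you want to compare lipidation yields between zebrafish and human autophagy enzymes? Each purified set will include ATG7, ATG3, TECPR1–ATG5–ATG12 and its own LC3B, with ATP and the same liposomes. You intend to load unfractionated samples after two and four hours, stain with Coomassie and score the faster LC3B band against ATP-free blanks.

**Risk:** Purified TECPR1 reactions can contain soluble LC3B that co-migrates with LC3B-II and exaggerates yield, so check both sets. ATP-free blanks miss it because both products need ATP.

**Action:** Run four-hour no-ATG3 controls. If they show no appreciable overlapping band beyond the blanks, score as planned. Otherwise, try pelleting the liposomes before adding sample buffer, and load matching proportions of pellet and supernatant. Express the fast pellet band as a percentage of total LC3B across both fractions, subtract the no-ATG3 percentage, and compare the species on that basis.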